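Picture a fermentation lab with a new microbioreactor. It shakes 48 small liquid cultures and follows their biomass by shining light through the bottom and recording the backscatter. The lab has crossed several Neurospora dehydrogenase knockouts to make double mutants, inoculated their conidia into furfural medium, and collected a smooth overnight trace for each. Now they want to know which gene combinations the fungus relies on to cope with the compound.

Would you dismiss a double mutant because its trace overlaps wild type? Think about what the machine watched. Like an absorbance reader, it saw spores waking up and making their first biomass in liquid. A strain can look fine there and do badly when advancing across furfural agar. We have few examples and no proven mechanism, so you check your own strains directly.

Put every genotype, including single mutants and wild type, on agar as well as in the instrument. Keep the sugar and inocula consistent, and use three independent replicates. Calibrate a middling dose and a harsh one in each format, with untreated controls.

Then ask three separate questions. What fraction of spores has germinated at four and six hours? How much longer does growth take to appear? And once it appears, which may take a couple of days, how fast does the radius increase?

For that last answer, divide treated speed by untreated speed, then by wild type's own ratio. Below one means extra sensitivity. Keep whatever reliably falls outside wild-type variation in either format, and confirm it by complementation there.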